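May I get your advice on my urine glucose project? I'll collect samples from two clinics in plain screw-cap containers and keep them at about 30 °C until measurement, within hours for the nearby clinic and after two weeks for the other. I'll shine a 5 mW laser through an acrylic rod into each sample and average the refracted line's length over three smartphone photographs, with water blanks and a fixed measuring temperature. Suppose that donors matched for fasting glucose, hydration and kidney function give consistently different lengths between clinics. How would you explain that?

The line length responds to refractive index, which reflects all dissolved material. As rough estimates, glucose and urea each add 0.00014 per g/L. Urea at 10 to 20 g/L therefore contributes about 0.002, whereas normal urinary glucose contributes only about 0.00002. With donors matched and measuring temperature fixed, the obvious remaining difference is storage.

Spontaneous oxidation or breakdown is unlikely to matter much. Urea hydrolyses slowly on its own, creatinine's conversion products stay dissolved, and protein is normally scarce. Microbial change is much larger, because unpreserved urine held for two weeks at 30 °C will commonly become overgrown. Microbes consume glucose, and urease producers convert urea into ammonium and carbonate species, raising the pH and precipitating phosphates. Products left in solution partly offset the lost solutes, but even a few percent change in urea's contribution exceeds the whole normal glucose signal. Cells and crystals also scatter the beam, shifting the apparent ends of the photographed line. Water blanks correct none of this.

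Evaporation would concentrate the older samples, but should be minor with tight caps and is easily checked by weighing.

The likeliest explanation is therefore microbial spoilage of the two-week samples, so the difference should not be read as a difference in donors' glucose. Its direction depends on the balance of glucose loss, urea conversion and scattering. Fresh samples should be split and compared immediately, after warm storage and after freezing, recording pH, turbidity and enzymatic glucose. For the study, both clinics should measure within about two hours or freeze promptly and thaw identically. The original glucose cannot be recovered from spoiled samples, and even fresh readings need validation against a glucose-specific assay.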